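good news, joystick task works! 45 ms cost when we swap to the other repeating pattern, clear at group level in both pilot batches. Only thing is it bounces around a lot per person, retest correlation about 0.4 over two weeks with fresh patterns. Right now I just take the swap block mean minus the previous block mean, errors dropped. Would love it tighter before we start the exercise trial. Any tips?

The biggest gain will probably come from swapping more than once. A retest correlation of 0.4 is typical for this score, and a single swap is at the mercy of one tired or distracted block. After training, try four to six short swaps of about two pattern cycles (24 trials for a 12-item pattern), each between five or six cycles of the practised one. People can adapt to a new pattern within two or three cycles and take as long to readjust, so leave the first three cycles after each return out of the baseline. Compare each swap with both neighbours to cancel drift, then average. The cost may shrink a little as the swap pattern becomes familiar.

First, though, rescore your pilots using medians, both neighbouring blocks if you have them, and dropping post-error trials and each block's first two. Plot by cycle to check those timings for your task. If the cost fades, your block mean mixes disruption with adaptation, so try scoring the first two swap cycles separately, though one short window may be less reliable. If you log trajectories, try movement onset time, which leaves out the noise from aiming.

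Then correlate costs from odd and even pattern cycles within a session, with the Spearman-Brown correction. If that is also low, you need more trials. If it's 0.7 or above, look to block-level drift, the patterns or the day. Match patterns for reversals and movement directions, and keep time of day constant.

For the trial, counterbalance patterns across visits and analyse the follow-up score with baseline as a covariate, which at this correlation needs about 30% fewer people than change scores. If you can, average two sessions per time point, which should lift reliability to about 0.57. Power on 0.4 until a new pilot shows better.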